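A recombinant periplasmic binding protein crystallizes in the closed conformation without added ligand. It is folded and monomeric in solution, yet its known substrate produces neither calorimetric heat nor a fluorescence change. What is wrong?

Most likely it is already occupied by ligand picked up from the expression host. These proteins often hold ligand throughout purification, which explains both the closed structure and the silent titrations. The occupant may bind more tightly than your substrate.

- Look for unexplained difference density in the cleft, then confirm by native MS or LC-MS of a denatured sample's supernatant.
- Strip the ligand by unfolding in 6 M guanidinium chloride, washing extensively on a nickel column if His-tagged, and refolding gradually. Ordinary dialysis often fails because ligand rebinds. Polish by gel filtration and repeat the titration; a lower melting temperature that rises with substrate supports success.
- If refolding fails, try another host or a pocket-weakening mutation, like W340A in maltose-binding protein. A mutant needs more substrate and won't give wild-type affinity.
- If the pocket really is empty, check for a required metal ion, and repeat ITC at a temperature 10 to 15 °C different, since binding enthalpy can be near zero.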